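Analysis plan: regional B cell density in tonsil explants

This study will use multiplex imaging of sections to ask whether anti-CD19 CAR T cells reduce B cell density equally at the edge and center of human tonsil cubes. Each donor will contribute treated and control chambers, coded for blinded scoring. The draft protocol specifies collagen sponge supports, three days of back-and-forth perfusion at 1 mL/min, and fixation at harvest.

A quick reading would score every sparse region as killing, although tonsil perfused in sponges loses immune cells and viability without any treatment. Imaging inherits that loss just as cell counting does. We will therefore replace the sponges with agarose, which improves retention and survival.

Each chamber will contain four 3 mm cubes cast in 300 µL of 0.5% agarose at 40 °C. After setting, it will receive 10 mL of medium with IL-2 and IL-7, cycled in 3 mL strokes at 1 mL/min with five-second pauses. One million CFSE-labeled CAR T cells or untransduced T cells will be added at hour 24, with harvest at hour 72. The gel will remain, because entry and B cell depletion both occur with it present.

Entry will be scored from CFSE-positive cells within the tissue, expected to be no more than a few percent. Since the gel could affect their access, regional estimates will describe embedded tissue. Killing will be scored separately, as the density of B cells lacking death markers relative to the same region in the donor's untransduced control.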